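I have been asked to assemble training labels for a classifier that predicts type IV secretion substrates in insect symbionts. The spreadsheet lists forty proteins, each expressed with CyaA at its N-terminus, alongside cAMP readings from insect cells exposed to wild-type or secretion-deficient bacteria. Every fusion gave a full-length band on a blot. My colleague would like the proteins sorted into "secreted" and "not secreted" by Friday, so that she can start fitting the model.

The usual approach labels every low reading "not secreted", but that could teach the model which proteins tolerate our tag. Although signals are typically C-terminal, some substrates travel efficiently only with CyaA at their C-terminus. Good bands cannot exclude this, and I cannot borrow labels from relatives, because proteins sharing a domain can prefer opposite orientations.

I will request candidate–CyaA fusions and withhold the current negatives as inconclusive. Either orientation reproducibly above background, with a clear drop in the mutant, earns a positive label. Two expressed, negative fusions with working controls earn "translocation not detected".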